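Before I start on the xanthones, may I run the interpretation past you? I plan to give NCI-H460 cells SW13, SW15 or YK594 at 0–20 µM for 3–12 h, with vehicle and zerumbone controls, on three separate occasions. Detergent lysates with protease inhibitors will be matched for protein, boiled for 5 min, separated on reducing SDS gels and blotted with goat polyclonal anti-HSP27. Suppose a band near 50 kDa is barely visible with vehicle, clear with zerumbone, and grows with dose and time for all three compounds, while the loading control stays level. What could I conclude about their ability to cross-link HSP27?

Your readout depends on what survives sample preparation. Boiling in SDS with reductant separates ordinary HSP27 oligomers and its native disulfide-linked dimer, so a persistent band at about twice the monomer mass points to a non-reducible covalent link.

I did consider whether the polyclonal antibody might recognise an unrelated 50 kDa protein. A constant cross-reacting band would appear equally in the vehicle lanes, so it cannot explain your pattern. The protein would have to be strongly induced within hours by all three xanthones and zerumbone, and also happen to run at the dimer position. Stress induction makes that conceivable, but it is much less likely than HSP27 dimer, especially with a known cross-linker giving the same band. HSP27 knockdown or a second antibody would settle its identity if needed.

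The other difference that may not cancel against vehicle is total HSP27. Electrophiles can induce it, and a level loading control would not reveal that. More HSP27 could give more residual dimer without any increase in the fraction cross-linked. However, turning a barely visible band into a strong one this way would require a large increase in monomer too, which you would see on the same blot. Compare dimer with monomer at an unsaturated exposure.

You could reasonably conclude that SW13, SW15 and YK594 all promote dose- and time-dependent covalent cross-linking of HSP27 in NCI-H460 cells, giving a reduction-resistant species consistent with a dimer, as zerumbone does. The blot alone would not identify the residues involved, prove that the compound itself forms the bridge, or show loss of chaperone function, but your cross-linking interpretation stands.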